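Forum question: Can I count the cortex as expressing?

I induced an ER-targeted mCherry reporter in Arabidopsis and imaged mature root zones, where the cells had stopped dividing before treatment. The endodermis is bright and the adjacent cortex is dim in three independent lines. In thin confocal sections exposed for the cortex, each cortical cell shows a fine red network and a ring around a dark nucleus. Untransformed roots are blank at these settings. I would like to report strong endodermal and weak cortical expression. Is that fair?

Best answer: Yes. Dim neighbors can mislead when an ER-targeted mCherry construct also makes some free mCherry, which moves through plasmodesmata and produces a fading halo in line after line. Cells receiving that protein have fluorescence throughout the nucleus and cytoplasm.

Your cortical cells have a network and a ring around a dark nucleus, so their mCherry is in the ER, where it generally stays in the cell that made it. Your untransformed roots also account for autofluorescence. Go ahead and report strong expression in the endodermis and weak expression in the cortex.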